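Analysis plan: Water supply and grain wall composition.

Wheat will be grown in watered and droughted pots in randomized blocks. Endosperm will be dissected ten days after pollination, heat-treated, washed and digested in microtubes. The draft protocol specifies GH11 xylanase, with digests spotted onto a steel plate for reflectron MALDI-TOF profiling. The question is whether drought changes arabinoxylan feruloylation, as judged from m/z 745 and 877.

The ten-day harvest matters most, because arabinoxylan at this age is expected to be highly acetylated. Whether spotted or imaged, xylanase products at 743 and 875 contribute M+2 isotopes that this instrument cannot distinguish from the scarce feruloylated ions. A drought effect on acetylation could thus be reported as one on ferulate.

**Digestion.** Both groups will receive xylanase supplemented with acetylxylan esterase, previously checked for ferulate retention on a standard. Saponification is excluded because it removes both substituents. The dose for tube digests will be established by increasing it until the 42 Da ladders are undetectable. Paired aliquots without esterase will document acetylation, and every spot will contain equal internal standard.

**Acceptance.** Signals at 745 and 877 will count as feruloylated when 743 and 875 are absent. Otherwise, the predicted isotope contribution, approximately 0.1 times the respective parent intensity, will be subtracted, and small residuals flagged as uncertain.

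**Outcome.** Treatments will be compared within blocks on the feruloylated-to-nonferuloylated ratio from the two-enzyme digests, interpreted as a relative index.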